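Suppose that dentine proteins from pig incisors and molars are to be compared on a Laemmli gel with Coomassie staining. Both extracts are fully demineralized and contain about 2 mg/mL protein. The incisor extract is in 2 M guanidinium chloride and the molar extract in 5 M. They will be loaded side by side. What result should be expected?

Calcium might seem the chief threat, but demineralization has dealt with it.

More important is that adjacent samples hold different amounts of a salt that reacts with the separation medium. Uneven interference makes neighbours run differently, whereas an even, moderate amount may leave the separation usable despite an alarming appearance.

Guanidinium should precipitate dodecyl sulfate in both wells, and the mismatch is likely to distort the lanes. An observer could wrongly decide that such extracts cannot be run directly. Nuclear extracts can, probably because sufficient protein leaves the wells early. For dentine this remains to be checked, using a known mixture with and without guanidinium in well-separated lanes.

At about 3 M, resolved bands are possible without cleanup. Add 10 µL of 8 M stock to 50 µL of incisor extract, and 20 µL of water to 30 µL of molar extract, allowing for dilution when matching loads. Mix four volumes with one of 5× Laemmli buffer, boil and load. Run at 80 V until precipitate has formed and the dye has entered the stacking gel. Disconnect the power, flush the wells, renew the gel compartment's buffer and complete the run.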